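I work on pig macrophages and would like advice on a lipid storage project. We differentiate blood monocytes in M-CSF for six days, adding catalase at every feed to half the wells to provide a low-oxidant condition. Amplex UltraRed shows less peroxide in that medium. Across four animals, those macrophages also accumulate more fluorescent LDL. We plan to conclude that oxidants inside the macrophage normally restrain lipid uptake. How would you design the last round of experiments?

Calling these cells "low-oxidant" would assign them a property you have measured only in their medium. Human monocytes becoming dendritic cells can develop a higher intracellular oxidant signal during days in catalase, apparently by increasing production. The evidence is limited and may not extend to pig macrophages, so your design must allow either direction.

First, keep the Amplex UltraRed and peroxidase assay as your check on scavenging, and run CellROX on cells from the same wells. For each pig, calculate (catalase stained median − catalase unstained median)/(control stained median − control unstained median). A value above one is compatible with fully active catalase. Collect oxidant and LDL readings on day one as well as day six, because uptake may change well before differentiation ends.

Second, run the experiment that matters most. Give vehicle, the mitochondrial antioxidant MitoQ or the NADPH oxidase inhibitor DPI to cultures both with and without catalase. Use 20 nM MitoQ and 10 µM DPI as reference doses, then titrate until the oxidant signal falls in healthy pig cells. If your conclusion is right, these compounds should raise uptake by themselves or strengthen catalase's effect. If they instead remove the extra uptake caused by catalase, the result points to increased intracellular oxidants.

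Third, look for feedback. Inhibit uptake with LRP1 or LDL receptor antibodies validated for pig, confirm the block, and read CellROX again. A fall would suggest that incoming lipid helps maintain the signal. Use a dose series in both arms, since these antibodies can alter control cells too.

Fourth, see whether glutathione peroxidase reproduces the phenotype, even weakly. Add an inactivated catalase control and an endotoxin assay to check for effects of the preparation itself.

Finally, report medium peroxide and intracellular oxidant signal separately. CellROX cannot identify H₂O₂, and a DPI response cannot identify NADPH oxidase as the source, because the drug also acts on mitochondrial flavoproteins.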